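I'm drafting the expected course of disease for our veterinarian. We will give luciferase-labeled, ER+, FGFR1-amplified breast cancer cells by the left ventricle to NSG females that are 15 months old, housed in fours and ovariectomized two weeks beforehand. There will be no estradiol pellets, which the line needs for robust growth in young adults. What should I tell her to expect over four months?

Notice that what you know about the line was learned in one sort of animal, while your forecast concerns another. Dependence on a growth signal is a joint product of cells and host, and needn't survive a change in either.

With young adults as your guide, you would promise a mild course with little disease in the body. At 15 months that is likely to be a serious underestimate, leaving the staff watching for neurological signs while tumors grow elsewhere.

Tell her that aged mice can support these metastases throughout the body and in the brain without estradiol, ovaries or no ovaries. The reason is unresolved. If your line behaves similarly, most or all will develop extracranial disease, and roughly four in five survivors will have brain lesions, which advance more slowly than in young supplemented mice. Those estimates rest mainly on one line, so confirm them in a pilot. She should also anticipate losing about a third to age-related causes.

Agree on separate head and body imaging, and on humane endpoints for systemic burden, before the first injection.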